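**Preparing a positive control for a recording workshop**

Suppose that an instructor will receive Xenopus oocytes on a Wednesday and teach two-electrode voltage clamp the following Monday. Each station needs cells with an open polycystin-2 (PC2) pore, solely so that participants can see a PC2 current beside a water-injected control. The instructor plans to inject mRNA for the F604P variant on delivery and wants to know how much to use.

The usual shortcut to PC2 current is the gain-of-function mutant F604P, and its flaw is that it can misrepresent normal regulation. Engineered polycystin-1 depresses its inward current while enhancing that of wild type, probably owing to the mutation, though the doses are unequal. Regulatory work therefore calls for 90 ng of wild-type mRNA, recorded on day 7 with water and dominant-negative controls.

This workshop, however, requires only an open pore on day 5. F604P supplies one by then, when wild type would still look silent, and nobody will be drawing conclusions about regulation.

The dose is 30 ng per oocyte. Doubling it is counterproductive, since bench experience is that most cells given 60 ng die by day 5. Prepare spares and water controls from the same batch. Participants should record in buffered 100 mM NaCl without added calcium, holding at −50 mV and applying 400 ms steps from −100 to +100 mV at 20 mV intervals.

The instructor should go ahead with 30 ng of F604P on Wednesday.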